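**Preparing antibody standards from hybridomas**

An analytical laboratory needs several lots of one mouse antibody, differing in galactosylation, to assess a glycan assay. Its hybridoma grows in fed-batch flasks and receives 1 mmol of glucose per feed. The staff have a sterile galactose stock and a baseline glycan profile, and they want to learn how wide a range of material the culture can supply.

A sugar precursor is best screened as a proportion of total fed sugar. Simply adding a few millimolar galactose to fully fed flasks may produce no visible change, even where exchanging much of the glucose for galactose would. A negative bolus test therefore calls for a retest by exchange.

If S is the normal molar amount of glucose, each feed supplies fS of galactose and (1 − f)S of glucose. Suitable values of f are 0, 0.10, 0.21, 0.42 and 0.83. Here, with 1 M stocks, f = 0.21 takes 0.21 mL of galactose and 0.79 mL of glucose.

Viability, osmolality and residual glucose are followed throughout. Glucose exhaustion is corrected by decreasing f, as rescue feeds alter the proportion under study. Each lot is then made at the smallest fraction that delivers the desired profile with adequate yield.

Support for this practice comes from a few related CHO lines, is inconsistent between laboratories, and leaves ratio, dose and timing entangled. Hybridoma users should verify it with companion flasks given the same galactose regimen and undiminished glucose.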